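A food scientist naturally assumes that a softer gel has a weaker protein network. Yet calcium-thickened pea suspensions trap air, and heating enlarges the bubbles. The resulting gels crush easily, probably because of voids, even when their stiffness under gentle deformation is unchanged.

Microbiologists similarly rank surfactant activity by halos around colonies on oil-misted agar. But a strain with a modest halo can yield the most active extract, probably because its poorly soluble surfactant travels only a short way.

Each score answers to something besides its target.

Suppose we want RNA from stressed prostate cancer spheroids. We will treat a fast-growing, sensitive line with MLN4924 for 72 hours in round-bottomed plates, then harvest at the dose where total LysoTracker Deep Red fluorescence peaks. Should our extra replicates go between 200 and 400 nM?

This total also has a second input, which can decide the ranking.

| Score | Target | Other input |
|---|---|---|
| Hardness | Network strength | Voids |
| Halo | Activity | Mobility |
| Total fluorescence | Stress | Amount of living tissue |

The biggest spheroids, the controls, will seem most stressed, and the extra replicates will be spent on dying tissue.

Expect no peak. Deep Red marks the living outer layers, and its total declines with ATP, halving near 70 nM in a sensitive line. Run a pilot spanning that dose, with 20 nM dye, a caspase probe and same-well ATP. Put the replicates where spheroids are smaller but intact, with preserved mean intensity and little caspase.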